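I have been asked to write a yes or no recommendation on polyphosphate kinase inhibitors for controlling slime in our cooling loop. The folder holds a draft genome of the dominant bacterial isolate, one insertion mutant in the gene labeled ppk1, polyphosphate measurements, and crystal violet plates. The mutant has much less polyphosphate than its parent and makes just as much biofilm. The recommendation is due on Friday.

Most people would first confirm the depletion and then write no. But depletion only tells me that this copy feeds the bulk pool. Acinetobacter baumannii needs PPK1A for full biofilm, although PPK1B is the copy whose loss lowers polyphosphate.

I will search our proteins for PPK1 paralogs and PPK2, then measure biofilm and polyphosphate separately in a mutant of each, keeping those with normal polyphosphate. If all retain biofilm, I will combine mutations. Duplicate PPK1s seem rare and reports conflict, so I must check our isolate before answering.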